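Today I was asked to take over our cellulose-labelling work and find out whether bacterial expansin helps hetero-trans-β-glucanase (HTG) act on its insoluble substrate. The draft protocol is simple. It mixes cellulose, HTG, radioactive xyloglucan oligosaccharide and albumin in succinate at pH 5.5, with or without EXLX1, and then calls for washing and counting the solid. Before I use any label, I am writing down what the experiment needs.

What catches my eye is the pH of 5.5, evidently chosen to suit HTG. That is just where the expansin effect fades to insignificance. I could get handsome counts in every tube and miss the thing I am looking for. Expansin's broad pH tolerance is no reassurance, because it does not predict this dip.

My first choice is 4.5, where I anticipate the strongest response, while 6 and 6.8 should give something middling. Little has been established beyond this protein pair in vitro, so I will check all four myself in triplicate, verifying each pH in a larger mock mixture. I will take off the inactive-HTG background and divide each expansin result by its own buffer control. The biggest ratio that repeats decides the pH, provided the counts are comfortably above background.

The albumin stays, at 0.33 mg/ml. It seems to prevent cellulose from trapping HTG, so expansin gets no credit for simply being protein. I will also add much more albumin to one set, since an authentic boost should still be there.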